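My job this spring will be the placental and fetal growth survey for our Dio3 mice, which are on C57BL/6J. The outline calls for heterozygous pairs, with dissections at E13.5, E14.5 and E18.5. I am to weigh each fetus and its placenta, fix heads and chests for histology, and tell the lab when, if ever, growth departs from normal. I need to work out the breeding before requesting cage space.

Most people would begin by sorting each litter by genotype and taking the wild types as normal. If I do that, the two early ages will look uneventful for growth. In this cross, siblings have similar fetal and placental weights at E13.5–14.5, yet all of them are lighter, with heavier placentas, than the offspring of wild-type parents. Some wild-type siblings also have palate and heart defects. My yardstick would have shifted along with the thing I'm measuring.

So the cage request has to cover wild-type × wild-type pairs for all three ages. They must come from our colony, breed during the same weeks, and match the heterozygotes in age and parity. Borrowing whichever females happen to be spare could give me a spurious difference.

My spreadsheet needs a column for parental cross, giving four groups: null, heterozygous, wild type from the intercross, and wild type from wild-type parents. However thin the numbers get, I won't combine those last two. I'll make comparisons both inside litters and between crosses.

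Each age gets its own analysis. By E18.5, I should expect intercross fetuses to be heavier than the outside controls, the nulls only slightly, and the placental gap to be mostly gone. An overall average would blur that.

Histology must cover all four groups, including near term. I'll plot defects against weight, which picks out affected E14.5 fetuses more sharply than genotype. I won't call the defects passing delays, since that is unproven.

If my two wild-type groups diverge, I'll confirm it on litter means from tightly timed matings, with the heterozygotes' wild-type siblings as control breeders. A lasting gap means reporting both baselines. Maternal deficiency and altered hormone exposure are plausible explanations, but I'd need reciprocal heterozygote × wild-type crosses and hormone measurements to claim either.

I'll request space for both crosses and set those siblings aside today.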